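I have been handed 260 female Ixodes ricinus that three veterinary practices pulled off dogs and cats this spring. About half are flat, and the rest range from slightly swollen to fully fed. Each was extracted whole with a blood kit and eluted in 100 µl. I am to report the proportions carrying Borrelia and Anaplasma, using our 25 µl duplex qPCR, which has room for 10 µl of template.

My instinct is to load all 10 µl, but these ticks were attached to animals. Even flat ones can yield inhibitory extracts, blood kit or not. Affected reactions tend to fail outright while the rest give normal Cq values, so I would simply record too many negatives. One target can also fail while the other amplifies.

I will therefore use 2 µl of undiluted extract, in duplicate. At 100 copies per eluate, that still detects up to 98% of infections.

Reports from different labs are mixed, so I need to check our own chemistry. I will pick 48 negative extracts covering both hosts and all feeding stages, since unfed colony ticks cannot stand in for them. I will spike the master mix with 10,000 copies of each target per reaction and test 2, 5 and 10 µl beside a spike-only control. Besides reading Cq, I must count failures for each target. Only a volume with none passes, even if that means going lower. Any negative obtained at a larger volume gets repeated before I calculate prevalence.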